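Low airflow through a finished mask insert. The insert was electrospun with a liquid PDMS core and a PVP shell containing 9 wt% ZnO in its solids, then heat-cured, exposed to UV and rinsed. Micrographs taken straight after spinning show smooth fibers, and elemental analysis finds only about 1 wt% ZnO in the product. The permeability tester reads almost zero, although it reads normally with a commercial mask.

The fibers have probably merged into a film. ZnO beside uncured silicone can cause this even when little remains, and the shell preserves their appearance until it dissolves. Confirm by imaging a washed piece.

Remake the insert with a particle-free shell, cure for 24 hours at 100 °C, and rinse three times in ethanol. Only then immerse it in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of its mass. Irradiate at 365 nm and 5 mW/cm² for two hours, rinse, dry and retest beside particle-free controls.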